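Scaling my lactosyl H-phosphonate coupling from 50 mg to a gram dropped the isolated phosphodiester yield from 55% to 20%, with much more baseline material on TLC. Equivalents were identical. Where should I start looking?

Start with whatever took longer or ran warmer at a gram. My best bet is cleavage at the anomeric position, which leaves polar phosphorus compounds on the baseline. I'd consider these causes in order:

- The coupling ran warm or long. The neutral H-phosphonate diester is fragile, and both activation and oxidation release heat. Keep the original concentration, hold the internal temperature near 0 °C and add the activator over a few minutes with good stirring. Have the oxidant ready and chilled so you can move on as soon as coupling finishes, usually within 10 to 20 minutes.
- The product decomposed during isolation. Longer evaporation with pyridinium salts and longer contact with silica both mean more acid exposure. Wash with cold 0.5 to 1 M triethylammonium bicarbonate, evaporate below 30 °C and run a short column packed and eluted with 1% triethylamine.
- The starting material was wetter. A gram of foam dries much less readily than a thin film, and water consumes activator, leaving polar H-phosphonate. Coevaporate both partners three times with dry pyridine, then dry under high vacuum.

The quickest clue is when the baseline material appeared, so compare any TLCs from before and after workup. Then take a phosphorus spectrum, without proton decoupling, of retained crude or a methanolic column flush. A doublet of roughly 630 Hz matching your starting material suggests incomplete coupling or hydrolysis back to it. Your acceptor's H-phosphonate points to sugar loss before oxidation, while phosphate monoester plus lactose hemiacetal suggests cleavage during or after it.

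Check the aqueous washes and that flush for product before discarding them, because these salts can emulsify or stick to silica.

Next, try 200 to 250 mg, saving a sample at each stage. If you need material urgently, run parallel small batches and purify them in modest portions.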